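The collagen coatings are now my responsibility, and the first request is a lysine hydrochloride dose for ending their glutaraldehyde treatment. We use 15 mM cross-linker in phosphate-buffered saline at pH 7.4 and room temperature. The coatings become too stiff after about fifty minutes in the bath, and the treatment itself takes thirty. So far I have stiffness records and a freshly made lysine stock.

That leaves twenty minutes, so I care about conversion at twenty minutes. A huge excess might finish well tomorrow yet start slowly, because the chloride rises with the lysine and salt can hinder the reaction. About 50 mM is a reasonable guess in dilute phosphate, but support is slim and our saline could move the optimum.

My plan is to adjust the stock to pH 7.4 and make duplicate collagen-free reactions at 20, 50, 100, 150 and 200 mM in our actual bath, watching for pH drift. Another pair gets 50 mM with an extra 150 mM NaCl. Should it fall back toward the top dose, salt is at least partly responsible.

I will log A437, minus baseline, at five-minute steps to half an hour, then at one and 24 hours. The endpoint where the high doses converge becomes the denominator for every curve, and the greatest fraction at twenty minutes wins.

Then I will quench and wash real coatings and see whether stiffness holds. With so little slack, I also want residual aldehyde measured independently, since some products have no color.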